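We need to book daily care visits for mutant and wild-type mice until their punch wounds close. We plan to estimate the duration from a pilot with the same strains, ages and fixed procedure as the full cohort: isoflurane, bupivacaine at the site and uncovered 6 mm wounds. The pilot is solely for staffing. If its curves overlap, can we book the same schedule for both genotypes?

Your reference group receives a drug right where you take the measurement. Such a treatment can draw controls towards the test group and conceal an underlying difference. Bupivacaine in particular can slow early closure for days, making an important gene seem unnecessary. Labs report mixed results, so check against saline if you ever want to make a claim about gene function.

Your rota, though, depends on how these mice heal with the drug present. Any slowing or masking belongs to the procedure you are forecasting, and the pilot already includes it.

So yes, use one schedule, with no additional arms. Follow each pilot mouse to full closure, book visits through the latest closure day with your usual margin, and continue care for any animal whose wound remains open.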